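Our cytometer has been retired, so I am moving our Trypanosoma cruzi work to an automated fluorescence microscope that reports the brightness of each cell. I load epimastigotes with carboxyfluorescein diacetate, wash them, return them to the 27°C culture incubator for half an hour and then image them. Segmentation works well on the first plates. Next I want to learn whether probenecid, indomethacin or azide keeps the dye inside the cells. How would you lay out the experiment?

The usual layout keeps everything at the growth temperature, but at 27°C treated and control cells can look so alike that real transport is missed. Controls probably export dye faster when warm, and a microscope needs that contrast as much as a cytometer does.

Prepare two matched sets, one at 37°C to detect transport and one at 27°C to describe it at insect temperature. In each, load with 5 µM dye for 30 minutes, chill an aliquot, wash the rest and allow 30 minutes of efflux in prewarmed medium. Wash into cold PBS and image promptly at a fixed exposure.

Keep about 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571 present during loading and efflux in RPMI. Give 40 mM azide as an hour's pretreatment in glucose-free PBS, keeping those cells and their controls in PBS.

Divide each treatment's median background-corrected brightness by that of its control at the same temperature. Image the chilled aliquots to check for unequal loading, and confirm viability at 37°C. These conditions come from cytometry of one strain, so pilot them on your microscope.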